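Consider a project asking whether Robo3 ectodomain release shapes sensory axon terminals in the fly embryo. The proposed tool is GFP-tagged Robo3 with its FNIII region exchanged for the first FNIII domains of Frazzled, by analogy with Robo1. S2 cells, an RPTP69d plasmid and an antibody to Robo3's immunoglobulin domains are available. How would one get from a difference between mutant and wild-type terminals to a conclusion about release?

Establish in culture, before making flies, that the mutant reduces release while sparing regulation by RPTP69d. A phenotype reflects everything a mutation changes, and the proposed exchange changes the wrong things. In cultured cells, the cleavage pattern persists and RPTP69d binding becomes undetectable, which probably explains why RPTP69d stops raising the receptor's surface level.

Each route to a phenotype therefore needs its own measurement, made on mutant and wild type with and without RPTP69d.

Shed ectodomain collects outside cells, whereas lysate fragments may also form internally or during extraction. Blot both, and take release as ectodomain in the medium divided by cellular receptor.

Without detergent, antibody reaches only exposed Robo3, while GFP reports all of it. Staining divided by GFP thus tracks the surface fraction, and it should increase with RPTP69d. Co-immunoprecipitation supplies the test of binding.

Only lower release with both other properties intact supports the intended inference. Set the exchange aside, map the cut, and put small deletions around it through these measurements.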